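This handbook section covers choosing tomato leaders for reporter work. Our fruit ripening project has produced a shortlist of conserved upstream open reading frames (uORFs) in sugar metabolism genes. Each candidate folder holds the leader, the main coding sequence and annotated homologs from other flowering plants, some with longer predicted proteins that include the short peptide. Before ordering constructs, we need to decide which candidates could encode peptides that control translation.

These longer proteins arise when splicing joins a real uORF to the main ORF, or when the supposed uORF is actually a misannotated N-terminus. Genuine regulators can appear fused in roughly a quarter of transcripts across distant plants, so rejecting every distant fusion wastes good candidates.

1. Run tBLASTx against RefSeq transcripts with E-values up to 2000, because short queries score weakly.
2. Require a main ORF match at E below 0.1, in frame within the largest ORF, to exclude unrelated genes.
3. Score uORF matches inside that ORF, in any frame, as fused and all others as separate. Calculate fused / (fused + separate) from at least ten transcripts, since smaller samples are unstable.
4. Set aside values of 0.3 or more. Known plant regulators fall below this empirical line.
5. Confirm peptide constraint by requiring the same region in three or more orders and median pairwise Ka/Ks below 0.5, using one sequence per order.
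6. Review protein and isoform records. Label widespread fusions just below 0.3 ambiguous but eligible for constructs, because regulators and fragments both occur there and evidence near the boundary is thin.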